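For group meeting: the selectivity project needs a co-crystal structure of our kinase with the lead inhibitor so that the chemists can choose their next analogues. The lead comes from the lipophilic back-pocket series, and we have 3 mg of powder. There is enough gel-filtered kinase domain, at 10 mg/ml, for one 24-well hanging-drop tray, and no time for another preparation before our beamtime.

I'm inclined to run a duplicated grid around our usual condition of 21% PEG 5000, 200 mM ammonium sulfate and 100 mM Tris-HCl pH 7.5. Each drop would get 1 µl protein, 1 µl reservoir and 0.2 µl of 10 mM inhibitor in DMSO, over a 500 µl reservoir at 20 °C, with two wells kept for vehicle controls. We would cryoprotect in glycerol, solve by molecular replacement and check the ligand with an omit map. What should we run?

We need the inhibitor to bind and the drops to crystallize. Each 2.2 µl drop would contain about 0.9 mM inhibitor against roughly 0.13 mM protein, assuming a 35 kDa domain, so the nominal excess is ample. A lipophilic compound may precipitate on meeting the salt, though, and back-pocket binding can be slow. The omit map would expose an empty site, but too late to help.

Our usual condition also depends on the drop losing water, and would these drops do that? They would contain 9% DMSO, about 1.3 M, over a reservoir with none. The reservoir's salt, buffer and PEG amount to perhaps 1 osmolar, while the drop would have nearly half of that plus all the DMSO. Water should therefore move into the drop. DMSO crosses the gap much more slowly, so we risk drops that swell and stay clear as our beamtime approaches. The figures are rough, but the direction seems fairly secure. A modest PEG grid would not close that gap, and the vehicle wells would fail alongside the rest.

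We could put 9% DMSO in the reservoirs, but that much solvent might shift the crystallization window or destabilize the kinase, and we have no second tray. Using less would only aggravate the precipitation, which could itself stop crystals growing. Does the stock have to be in DMSO at all? We have dry powder, so we can choose a vehicle for how it behaves after dilution. A cosolvent loses most of its power in the drop, whereas a surfactant may keep carrying the compound.

Reasoning won't supply the proportions. One mixture found by trial is 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, which can produce co-crystals of an inhibitor that crashes out of DMSO. Support for it is limited, so we shouldn't stake everything on it.

We'll give one copy of the grid 10 mM inhibitor in this mixture and the other the DMSO stock, keeping the planned volumes and one vehicle well each. Beforehand, we'll leave protein-free drops of both over reservoir overnight to reveal precipitation or swelling, and strengthen the reservoirs for any set that swells. We'll confirm binding by omit map.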